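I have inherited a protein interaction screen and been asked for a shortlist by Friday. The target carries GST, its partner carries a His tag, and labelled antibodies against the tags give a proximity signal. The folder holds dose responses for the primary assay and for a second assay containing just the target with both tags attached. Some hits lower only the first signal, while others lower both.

My first impulse is to delete everything active without the partner. But what is still in those wells? The target is, and I am looking for things that bind it. One binding event could explain both curves, even with matching potencies. I cannot argue that away from tag spacing, since GST dimerises and a ligand might change transfer between molecules. That mechanism is unproven, but I cannot exclude it.

So I need wells with no target. I will adjust the dual-tagged protein to the primary signal, use His-GST at that same concentration, and repeat all three dose responses with identical buffer and antibodies. I will also look at donor emission for optical effects.

Until then, every hit stays provisionally. Anything that suppresses His-GST at comparable doses goes. Anything that spares it gets thermophoresis against GST-free target, whether or not it affected the dual-tagged protein.

Friday's list must say "candidates". Evidence for this pattern is thin, and unfolding or aggregation could mimic it. Binders will still need bait-normalised co-immunoprecipitation and a cellular test.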